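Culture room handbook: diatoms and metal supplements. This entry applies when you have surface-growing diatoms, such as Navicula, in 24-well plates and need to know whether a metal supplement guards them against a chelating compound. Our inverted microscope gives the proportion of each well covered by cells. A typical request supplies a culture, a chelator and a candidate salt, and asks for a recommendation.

1. Seed duplicate solvent, metal, chelator and combination wells from at least three independent cultures, adding metal immediately. Span several chelator doses, because harmless and overwhelming doses both conceal a benefit.
2. Record coverage after five days, and discard nothing. Cells that the metal has kept alive may not divide, leaving them indistinguishable by area from dead cells.
3. Exchange every well into 1 mL of normal medium without either test compound. This is the essential step, since it lets survivors reveal themselves. Handle chelator-only wells identically to account for spontaneous recovery.
4. Check that cells remain, because losses during the exchange can resemble death.
5. Repeat the imaging about four days later, waiting longer for slow strains. Inspect the fields, since mineral deposits also add area.
6. Report combination minus chelator-only coverage for both dates. The first difference measures help with growth under treatment, and one arising only later shows protection of the ability to regrow.
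7. Pilot the timings on your strain before recommending a supplement, as they are borrowed from chytrids and may not suit diatoms.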